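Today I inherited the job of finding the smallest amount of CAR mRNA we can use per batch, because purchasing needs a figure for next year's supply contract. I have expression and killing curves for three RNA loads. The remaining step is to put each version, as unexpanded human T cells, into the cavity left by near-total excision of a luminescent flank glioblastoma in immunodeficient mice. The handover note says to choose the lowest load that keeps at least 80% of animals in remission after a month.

Remissions here arise from brief CAR killing and from slower clearance that needs no CAR. With unexpanded cells, the second process alone can cure roughly 80–100% of mice. Zero RNA could pass our criterion, and I could base the contract on an inactive dose.

I will choose the load by tumor burden across days 2–8, before background regression takes over. That means scanning after surgery, applying a residual-signal cutoff, and scanning on alternate days. I want the lowest load whose change in log signal beats same-donor mock and irrelevant-CAR cells and stays within a preset margin of the best load. Saline and late remission will provide context.

I will also raise five-day expansion now, since it should reduce background cures and could alter our RNA needs.

Little evidence supports this timing beyond expanded cells dosed twice. Before fixing the window, I will pilot each donor for expression duration, mock regression onset, and the standard deviation σ of the log change. Resolving a difference Δ will take about 16(σ/Δ)² + 1 mice per arm.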